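**Two cases to compare**

A hasty reader takes a negative test on a refrigerated egg to mean that it never contained the drug metronidazole. In fact, residues fade over weeks in the cold, and can drop below detection. Nobody knows the mechanism.

Low arginine in mouse blood left two hours on ice can be just as misleading. The enzyme arginase probably converts it to ornithine in the tube, and does so unevenly between samples. In each case, something present at collection has dwindled by the time of analysis.

**Problem**

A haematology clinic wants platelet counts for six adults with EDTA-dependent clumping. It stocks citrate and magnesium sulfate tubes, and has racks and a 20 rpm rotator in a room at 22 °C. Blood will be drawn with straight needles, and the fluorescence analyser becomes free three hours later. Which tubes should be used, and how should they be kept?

**Working**

Look for the gap between collecting and measuring. Unless a sample is stabilised, its original form can keep declining throughout that gap.

| Part | Eggs | Mouse blood | Clinic |
|---|---|---|---|
| Wanted | Drug | Arginine | Single platelets |
| Wait | Weeks | Two hours | Three hours |
| Becomes | Unknown | Probably ornithine | Clumps |

Counts will therefore tend to be low, suggesting a shortage that the patient doesn't have. Freezing protects egg and separated plasma, but platelets must stay intact, so the remedy has to be learned separately.

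**Answer**

Even gentle rotation promotes clumping. Over three hours, citrate loses about 30% rotated, against about 16% still, so a mildly low rotated count is probably normal. Magnesium sulfate loses about a third rotated, but almost nothing still. Choose magnesium sulfate, stand it upright, and invert only at collection and just before counting. These figures come from people without initial clumps, so validate the wait in these patients against immediate counts, allowing a bias of about ±4.5%.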